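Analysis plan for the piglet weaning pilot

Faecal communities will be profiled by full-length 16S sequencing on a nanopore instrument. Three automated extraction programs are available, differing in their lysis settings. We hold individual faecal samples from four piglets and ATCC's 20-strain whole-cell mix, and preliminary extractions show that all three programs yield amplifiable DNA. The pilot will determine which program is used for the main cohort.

We will add a second supplier's whole-cell mock and process both in duplicate under every program, with blanks and split piglet samples. Closeness to the ATCC label alone will not decide the outcome, because that product can give severalfold excess *Bacillus* with sound extraction methods. Longer reads cannot repair a distortion already present in the extract.

Expected shares will equal cell fraction times 16S copy number, normalised to sum to one. We will calculate genus-level observed-to-expected ratios and Bray-Curtis dissimilarities. A matching DNA standard will check amplification and classification, including any missing genera.

The principal decision rule is fixed in advance. A mock severely distorted in the same way by all programs, while the other is recovered, will be reported but used for neither ranking nor lysis tuning. A program that alone fails both will be suspect. General failure will prompt a review of common steps.

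Selection will weigh interpretable mock accuracy, contamination and throughput, provided program differences are much smaller than piglet differences. The *Bacillus* expectation rests on limited short-read evidence, so we will check any excess by qPCR and with another lot. Agreement among programs will not rule out shared bias.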